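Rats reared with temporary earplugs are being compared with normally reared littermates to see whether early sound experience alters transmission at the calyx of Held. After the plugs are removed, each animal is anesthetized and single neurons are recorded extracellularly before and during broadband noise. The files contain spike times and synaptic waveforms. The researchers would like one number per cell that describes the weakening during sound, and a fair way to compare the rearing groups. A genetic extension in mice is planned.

Treat the terminal as a store whose filled fraction is x. Each spike removes fx, so firing at rate r drains it at frx per second. It refills at (1 − x)/τ, where τ is the recovery time constant. Equating these flows gives:

x = 1/(1 + fτr).

It is tempting to assume that x equals one before the noise. However, auditory neurons fire spontaneously, so the measurable quantity is a ratio of two partly emptied states:

Q ≈ (1 + fτ × spontaneous rate)/(1 + fτ × evoked rate).

High spontaneous rates push Q toward one and conceal differences in fτ. Moreover, if earplugging merely raised spontaneous firing, a pooled comparison would suggest less depression with no change in the terminal's properties. The procedure follows from this.

1. Establish in a few control rats that the preparation supplies slowly firing cells that visibly depress. Check hearing in both groups with auditory brainstem responses.
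2. Obtain each neuron's firing rate in silence and during sustained sound. A 400 ms burst at 80 dB SPL every 4 s is a reasonable start.
3. Quantify each extracellular EPSP by its maximum rising slope, because the spike obscures its peak.
4. Calculate Q as the mean slope in the burst's final 50 ms divided by the mean before sound.
5. Graph Q against spontaneous rate. Compare rearing groups separately on either side of 20 Hz, giving most weight to the slower cells.
6. Attribute a difference to the synapse only if both spontaneous and evoked rates are comparable.

The cutoff is borrowed from mice and needs checking on the rat graph.

For the mouse extension, the same equation guides the choice of strain. Use young adult C57BL/6J, because 129S2 × C57BL/6J hybrids have about twice the spontaneous rate and very little sound-evoked depression. That contrast is not widely tested, and prior depletion is its likely but unproven explanation, so confirm that quiet controls give Q near 0.6 before expanding the colony.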